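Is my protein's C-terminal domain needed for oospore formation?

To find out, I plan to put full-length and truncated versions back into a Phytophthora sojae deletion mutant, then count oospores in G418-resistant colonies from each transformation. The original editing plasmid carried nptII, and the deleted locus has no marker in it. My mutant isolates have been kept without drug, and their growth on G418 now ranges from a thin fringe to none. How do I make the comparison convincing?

Start by choosing an isolate with no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR, using actin and a resistant line as controls. A fringe suggests incomplete silencing, which lets untransformed cells through selection, and their mutant phenotype could make your truncation look inactive. A fully silent isolate can be selected with fresh nptII even though the old DNA remains.

This rests on few recipients, so check that your no-plasmid protoplasts regenerate well but yield nothing on G418. Count oospores only in purified, genotyped lines expressing the intended version.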